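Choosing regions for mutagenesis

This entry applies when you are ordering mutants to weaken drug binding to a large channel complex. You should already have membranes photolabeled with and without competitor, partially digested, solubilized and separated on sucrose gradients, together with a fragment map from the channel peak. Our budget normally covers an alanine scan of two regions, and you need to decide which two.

1. Run all fractions and the pellet on gels first. A normally sedimenting channel may have shed your best candidate, although evidence for such losses is sparse.

2. Sequence competable bands at every depth, because released channel pieces can mingle with labeled contaminants.

3. Compare the peak with an unfractionated digest of labeled, purified channel. Missing bands suggest shedding, though purification can affect labeling and cutting.

4. Choose regions using loading-corrected competable signal summed across the gradient, since peak-only totals favor whatever stayed attached. Treat them as candidates, because strong labeling also reflects efficient crosslinking.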